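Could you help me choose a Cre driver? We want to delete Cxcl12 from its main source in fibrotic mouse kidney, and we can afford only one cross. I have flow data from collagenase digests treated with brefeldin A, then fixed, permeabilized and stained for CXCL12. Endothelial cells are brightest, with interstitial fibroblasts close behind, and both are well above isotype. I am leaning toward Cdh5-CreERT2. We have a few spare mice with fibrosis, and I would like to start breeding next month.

The usual approach is to target the brightest population, but a permeabilized stain also counts CXCL12 captured on the cell surface. Neither brefeldin nor your isotype guards against that, so you could spend a year deleting the gene from cells that mostly collect the protein.

Use the spare mice first. Allow about four hours in brefeldin, digestion included, and split each digest. Stain half cold and intact, then fix and permeabilize it. Stain the remainder after permeabilization. Match antibody, concentration and settings, with separate background controls. For each population, subtract the background-corrected surface median from the corrected total. Fixation makes this approximate, so cross-check by blocking with the unlabeled clone before staining internally.

Next, sort both populations for Cxcl12 qPCR, because endocytosed protein also counts as internal. Include tubular cells and leukocytes in both assays.

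Choose the driver for the population where internal protein and transcript are both strong, bearing its abundance in mind. Endothelium may still win. Evidence for unequal capture comes from one tumor model, so let your kidneys decide.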